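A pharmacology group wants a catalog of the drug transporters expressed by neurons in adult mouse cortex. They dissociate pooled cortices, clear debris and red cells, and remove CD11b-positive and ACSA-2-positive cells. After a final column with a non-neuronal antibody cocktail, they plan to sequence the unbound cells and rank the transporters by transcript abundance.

Each read in such a dataset comes from a cell that the column failed to hold. If a cell type enters with n cells, escapes with probability p and carries r units of RNA per cell, it contributes n × p × r. Dividing by the total gives its RNA share, w. A gene expressed at level x in each type then appears at Σ(w × x).

Suppose a transporter is absent from neurons but reaches 1,000 units in endothelium. An endothelial share of 0.1 would put it in the catalog at 100 units. Deeper sequencing cannot correct that, so the method must detect and reduce w.

1. **Detect the escaping types.** The cocktail can yield at least 90% neurons, but can also leave endothelium or oligodendrocytes. Experience is mixed between laboratories, so test a cortical pilot by RT-qPCR. Compare Map2 and Tubb3 with Pecam1 and Cldn5 (endothelium), Olig2 (oligodendrocytes), Aif1 and Gfap (other glia), and Kcnj8 and Rgs5 (pericytes).
2. **Lower n for oligodendrocytes.** If they persist, try anti-O4 depletion before labeling.
3. **Label the remainder.** Pellet up to one brain's worth at 300 × g for 10 minutes at 4°C. Resuspend in 80 µL of ice-cold DPBS with calcium, magnesium and 0.5% BSA. Add 20 µL of cocktail for 5 minutes at 2–8°C.
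4. **Lower p for endothelium.** Add 20 µL of anti-biotin MicroBeads without washing, plus 10 µL of CD31 MicroBeads if endothelium persisted. Incubate for 12 minutes at 2–8°C.
5. **Separate the cells.** Dilute to 500 µL, pass through a rinsed LS column in the magnet, and collect the unbound cells with two 1 mL washes.
6. **Confirm that w fell.** The CD31 benefit is not well established, so compare treated and untreated halves. Every added cycle of Ct(Cldn5) − Ct(Map2) represents about a halving of relative endothelial signal.
7. **Measure the total.** Even whole brains range from tens of thousands of recovered cells to hundreds of thousands or more. Below about 100 ng of RNA, use one low-input method throughout, accepting that rare transporters may be missed.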